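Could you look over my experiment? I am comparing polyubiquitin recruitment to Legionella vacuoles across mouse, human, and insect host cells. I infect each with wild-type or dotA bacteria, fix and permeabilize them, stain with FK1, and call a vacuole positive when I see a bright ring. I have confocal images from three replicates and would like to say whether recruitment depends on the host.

Your definition of positive depends on a ring outshining its surroundings, and FK1 stains those surroundings too. A host rich in cytosolic polyubiquitin could score low despite normal recruitment.

Intact cells usually work, giving around 55–80% positive wild-type vacuoles in mouse bone marrow-derived macrophages and U937 cells. Experience with masking in U937 is mixed, and it is unproven in Drosophila Kc167, so examine your own images first. At matched, unsaturated settings, can you readily tell wild type from dotA in every host? If you can, score at least 100 vacuoles per replicate, chosen independently of FK1, against a dotA threshold.

If cytosolic glow conceals the wild-type signal, isolate vacuoles from all hosts. Homogenize gently in cold, isotonic buffer containing protease inhibitors and N-ethylmaleimide but no detergent. Clear nuclei with a slow spin, centrifuge the postnuclear supernatant onto coated coverslips, then fix and stain, including a membrane marker. Your dimmest-cytosol host should score as before, and dotA should stay negative. Until then, describe the obscured host as not reliably assessed, and make no claim of reduced recruitment.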